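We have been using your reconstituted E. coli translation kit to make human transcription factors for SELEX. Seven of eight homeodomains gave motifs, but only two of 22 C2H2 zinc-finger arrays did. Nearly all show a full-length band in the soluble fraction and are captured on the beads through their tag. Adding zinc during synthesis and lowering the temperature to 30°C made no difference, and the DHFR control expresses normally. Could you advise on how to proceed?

The likeliest explanation is the expression system, and I would move the arrays to wheat germ extract. Human C2H2 arrays tend to yield motifs several times more often from wheat germ than from E. coli-based translation. The reason is uncertain, but eukaryotic folding machinery may help, and a soluble, captured band does not establish that the fingers are folded. Your homeodomains and DHFR show that the kit and basic workflow are working, so keep using it for the homeodomains.

Use an SP6 wheat germ vector with an N-terminal tag such as eGFP, and allow 5 µl of a high-yield coupled reaction per selection per round. Keep HEK293 lysate for proteins that still fail or may need mammalian partners, as it tends to succeed less often. If you need to stay with the kit, it has no chaperones unless you add them, so a DnaK, DnaJ and GrpE supplement is worth one trial.

Check the downstream buffers too, because zinc added during synthesis will not protect fingers that are later stripped or oxidised. Omit EDTA and EGTA, and include 10 to 50 µM zinc and about 0.5 mM TCEP throughout binding and washing. Arrays can also carry RNA from the translation mix, so try RNase A and a 0.5 M salt wash before adding the library.

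Next, consider the selection. Long arrays may recognise sites that are very rare in a random pool. Use 40 random bases or a fragmented human genomic library, with 50 to 100 mM salt and less competitor. Overlapping constructs of four to six fingers can also help. Reanalyse your existing reads for weak k-mer enrichment, as long motifs are easily missed.

Before recloning all 22, take one successful array and three or four failures with published sites. Make each in the kit and in wheat germ, run SELEX side by side in the revised buffer, and count reproducible motifs. If only the wheat germ proteins work, switch systems. If the kit proteins now work, the conditions were at fault. If neither works, check the construct boundaries for clipped fingers and run gel shifts without EDTA, where binding would point to the selection.

Even with wheat germ, expect perhaps half to fail. Some of the 22 may need methylated DNA or a partner, or may not bind DNA specifically at all. For persistent failures, tagged ChIP-seq is a better investment than further rounds.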